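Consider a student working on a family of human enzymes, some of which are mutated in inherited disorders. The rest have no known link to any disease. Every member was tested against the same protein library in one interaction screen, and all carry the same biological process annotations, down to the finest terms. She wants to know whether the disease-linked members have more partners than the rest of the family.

A quick comparison can credit disease with connectivity that belongs to a biological function. That happens when disease genes and controls come from different mixtures of functions, and it calls for function-matched control sets. Here every enzyme has the same annotations, so any set of controls already matches.

The student should proceed as usual. She shuffles the disease labels within the family 1,000 times and estimates p as the fraction of shuffles giving a difference in median degree at least as extreme as hers. The conclusion concerns association within this family.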